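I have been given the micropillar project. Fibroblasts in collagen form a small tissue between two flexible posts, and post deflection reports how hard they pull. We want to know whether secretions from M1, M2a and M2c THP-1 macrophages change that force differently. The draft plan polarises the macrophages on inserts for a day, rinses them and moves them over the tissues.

I should assay each subset's 0–24 hour medium and rebuild its secreted factors from recombinant proteins, leaving out the polarising agents. Rinsing the inserts discards the early M1 burst of TNF-α, IL-1β and IL-18, so the posts could bend equally under all three subsets. Using early medium directly would bring along LPS and IFN-γ, which affect contraction themselves.

I will check that each mixture, with its agents added back, reproduces the deflection caused by the original medium. If so, I can compare the mixtures alone, limiting my conclusions to the factors they contain.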